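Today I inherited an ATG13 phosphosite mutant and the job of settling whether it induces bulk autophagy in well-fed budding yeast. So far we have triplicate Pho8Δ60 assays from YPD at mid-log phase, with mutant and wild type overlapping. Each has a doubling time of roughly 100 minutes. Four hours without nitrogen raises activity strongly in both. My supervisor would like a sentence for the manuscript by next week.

It is tempting to write "inactive," but could this experiment have seen activity? Each doubling spreads the activated enzyme over twice as much material. The retained signal is flux × doubling time / ln 2, which here means 2.4 hours' worth. Even a fifth of the starvation flux would yield only about an eighth of our starvation increase, on top of unchanged background. Identical growth simply compresses both strains' signals, and the starved samples escape that compression.

What I really need is time for fed cells to accumulate enzyme without dividing. That means 200 mM hydroxyurea for four to eight hours. Rapamycin is out because it would cause the very response I am testing.

The night before, I'll start three cultures of each genotype at 30 °C and keep them exponential. I'll include synthetic medium, where growth is slower and the evidence is best.

In the morning, I'll set OD600 to 0.3, sample, and make three portions. The arrest portion receives 20 mL of freshly dissolved 2 M hydroxyurea, in matching medium, per 180 mL of culture. The growing portion receives medium alone and regular dilution. The remaining portion spends four hours without nitrogen. At hours four and eight, I'll pellet 15–20 OD units from both fed portions, logging OD throughout to verify slowing.

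Then I'll compare the arrested strains after normalizing to protein. I am looking for a rising mutant and a steady wild type, since a wild-type increase would implicate drug stress.

To trust a rise, I need Sch9 Thr737 to remain phosphorylated relative to starved cells, showing that TORC1 is on. Deleting ATG17 should remove the signal, and deleting ATG19 should spare it. Atg11 dependence cannot settle selectivity. I'll also request electron microscopy for autophagic bodies in the untreated mutant carrying pep4Δ.

Only one hyperactive allele underpins this approach, and dilution remains the likely explanation. Since arrested cells still enlarge, I won't claim absolute flux. My sentence stays "inconclusive" until the arrest is done.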